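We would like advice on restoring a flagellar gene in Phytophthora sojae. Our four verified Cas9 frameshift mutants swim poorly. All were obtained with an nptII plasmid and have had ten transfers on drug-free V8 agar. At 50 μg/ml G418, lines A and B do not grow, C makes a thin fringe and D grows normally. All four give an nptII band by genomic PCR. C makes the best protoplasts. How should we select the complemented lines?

Most people would see those bands and switch markers, expecting the old nptII to reactivate or silence the new copy. However, a fully silent recipient can be selected on G418 again, with negligible background. The danger is a line like C, whose residual resistance can produce many false positives. Set aside C and D.

Retest A and B on 50 μg/ml G418 beside wild type and D. Confirm by RT-PCR that nptII transcript is undetectable, using actin and D as controls. Next, regenerate protoplasts without plasmid, requiring good recovery without drug and no colonies on G418. Support for reuse comes from very few lines, so this check is essential. If both fail, subculture further and retest, or use oxathiapiprolin selection.

Transform a passing line with fresh nptII plasmid and a repair template with synonymous changes at the guide sites, since Cas9 may persist. Select at 50 μg/ml and repeat the no-plasmid control. If it stays clean, purify colonies through single zoospores and genotype them. Before scoring swimming, compare the restored transcript with wild type at its normal stage of expression.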